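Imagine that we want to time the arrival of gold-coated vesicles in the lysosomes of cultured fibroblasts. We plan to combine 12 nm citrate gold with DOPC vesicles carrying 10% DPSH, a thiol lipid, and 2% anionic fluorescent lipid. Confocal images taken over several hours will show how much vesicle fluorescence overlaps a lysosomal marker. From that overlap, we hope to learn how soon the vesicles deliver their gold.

Start with the source of the signal. Fluorescence comes from lipid, so a vesicle appears in the image whether or not it carries gold. Overlap can speak to gold delivery only if the two were joined at the outset.

Joining requires contact. Citrate makes the gold negative, while the fluorescent lipid and DPSH's phosphate make the membrane negative. With this composition, repulsion keeps the gold free, and the images would track uncoated vesicles. The same gold attaches when the vesicles are positive. The preparation follows from those facts.

1. The membrane's sign must change, so include cationic DOTAP at 25% by mass, with 63% DOPC, 10% DPSH and 2% fluorescent lipid. Extrude through 100 nm pores in 10 mM Tris.
2. The partners can now meet. Stir 100 µL of 3 mg/mL vesicles into 220 µL of gold, at approximately 1 mM gold atoms, and continue for 2 h at room temperature and 350 rpm.
3. A coat enlarges a vesicle, so compare light scattering with the separate components. The Z-average should climb by something like 15–45 nm. The main peak is a poor guide because it can move even when nothing binds.
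4. Clumps or leftover particles would confuse the result, so require polydispersity close to 0.2 or below and no peak from free gold.
5. Binding changes the particles' optical surroundings, so confirm a red shift of the plasmon.
6. None of these signals identifies the bond. Gold–sulfur anchoring is likely, yet attraction to DOTAP could suffice, so a covalent claim calls for matching vesicles without thiols.

DOTAP vesicles remain positive after coating. An experiment unable to accept that would instead acidify DOTAP-free vesicles until positive, add them to gold and dialyze away the acid. Our question specifies no surface charge, so we will use DOTAP, verify the coat and report arrival times for a cationic carrier.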